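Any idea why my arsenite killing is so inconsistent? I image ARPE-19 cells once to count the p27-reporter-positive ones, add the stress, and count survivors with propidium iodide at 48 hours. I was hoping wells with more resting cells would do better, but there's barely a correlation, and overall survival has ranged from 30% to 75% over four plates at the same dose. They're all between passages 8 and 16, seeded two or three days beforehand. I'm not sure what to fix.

My best bet is cell density. Two versus three days of growth changes ARPE-19 confluence considerably, and denser cultures generally tolerate arsenite better. Plot survival against starting cell count from your existing images, then fix the seeding number and interval, and keep to a narrower passage range.

Next is the medium and dosing. Cystine availability and medium age affect glutathione, which strongly influences arsenite sensitivity. Use one serum lot, feed 24 hours beforehand, and dose from a master mix made from fresh or single-use frozen stock, since arsenite can oxidise to less toxic arsenate. Fill the edge wells with PBS.

The third suspect is counting. Dead cells detach, so the propidium iodide negative percentage can overstate survival. Add dye with Hoechst without washing, and compare live counts with both starting counts and untreated wells.

To separate these, run one plate with three densities and five or six doses, using old and fresh stock. Shifts with density or stock identify the culprit, and a steep curve around your usual dose would explain why small differences matter so much.

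The weak correlation doesn't yet rule out your idea, as plate variation could swamp it and p27 itself rises with density. Stress can also push cycling cells into quiescence after your single image, and if they then survive well, the starting count will predict little. Compare within plates, or better, track individual cells in the same well throughout the 48 hours to see whether yours switch. A CDK2 reporter helps, as p27 may lag. If switching is common, compare already resting, newly resting and persistently cycling cells, counting deaths from a fixed time after most have switched, since switching requires surviving that long.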